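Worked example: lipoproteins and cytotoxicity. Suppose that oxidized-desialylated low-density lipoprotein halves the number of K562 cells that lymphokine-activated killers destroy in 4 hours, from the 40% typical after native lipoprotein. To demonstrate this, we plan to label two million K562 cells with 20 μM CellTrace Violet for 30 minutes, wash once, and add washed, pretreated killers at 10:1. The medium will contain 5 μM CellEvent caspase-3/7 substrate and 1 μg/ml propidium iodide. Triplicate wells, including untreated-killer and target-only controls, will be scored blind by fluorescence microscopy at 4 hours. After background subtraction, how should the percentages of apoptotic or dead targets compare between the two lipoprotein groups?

The first thing I would weigh is whether the stains change the death you are measuring. CellTrace Violet at 20 μM is above the usual 5 μM or so, and heavy amine labelling can stress cells. However, K562 cells are robust, the assay lasts only 4 hours, and both groups receive the same labelled targets. Any direct toxicity appears in the target-only wells. To obscure a twofold difference, labelling would have to kill a large share of the targets or greatly change their susceptibility, whereas background is likely to be roughly 5–10%. CellEvent at 5 μM is a normal working concentration for a reporter substrate and is unlikely to induce or block killing appreciably. Propidium iodide also catches targets that die without a caspase signal.

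The other concern is that a single wash could leave enough violet dye to label the killers, so that dying killers were counted as targets. That would require them to approach the brightness of directly labelled K562 cells. The reactive dye is diluted, hydrolysed and quenched by protein in the medium, so any transfer should be faint, and K562 cells are also visibly larger.

You should see about half as many apoptotic or dead targets with oxidized-desialylated lipoprotein, roughly 20% against 40% with native lipoprotein. Count each violet cell once if it is positive for either death marker. Simple background subtraction may lower both figures slightly, to about 18% and 36% with a 10% background, but it preserves the twofold difference.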